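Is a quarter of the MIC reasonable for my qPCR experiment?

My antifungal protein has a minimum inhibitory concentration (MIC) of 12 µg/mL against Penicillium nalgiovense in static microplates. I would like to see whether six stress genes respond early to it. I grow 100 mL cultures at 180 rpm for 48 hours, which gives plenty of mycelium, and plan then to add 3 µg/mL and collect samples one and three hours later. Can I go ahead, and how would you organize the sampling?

Yes, that is a reasonable starting dose. Borrowing a plate MIC causes harvest trouble when the protein enters shaken flasks together with the conidia. All the biomass then has to form in its presence, and even a sixtieth of the MIC can leave nothing to collect. You are adding it after 48 hours, when your material already exists, so you do not need a long dilution series to find a dose that permits growth.

I would organize it like this.

1. Start at least three biological replicates from separate spore preparations. For each, inoculate a treated and a control flask for both sampling times.
2. Grow them for 48 hours as usual and check that the paired cultures look alike.
3. Add 300 µg of protein to each 100 mL treatment flask, giving 3 µg/mL. Give the controls an equal volume of protein buffer. Stagger the additions so that you can harvest on time.
4. Return the flasks promptly to the same temperature and shaking speed.
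5. At one and three hours, filter the appropriate pairs, blot the mycelium and freeze it immediately in liquid nitrogen.
6. Extract the RNA, remove genomic DNA, check integrity and reverse transcribe equal amounts.
7. Run the qPCR with efficiency-checked primers, including controls without template and without reverse transcriptase.
8. Normalize to reference genes that you have confirmed are stable, and compare each treated sample with its control from the same time.

Do not raise the dose just because the cultures look unchanged, since transcription can respond without visible damage. No single dose suits every protein and fungus, so let the expression data show whether yours needs adjusting. Report the outcome as an acute response, because the same genes may behave differently during continuous exposure.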